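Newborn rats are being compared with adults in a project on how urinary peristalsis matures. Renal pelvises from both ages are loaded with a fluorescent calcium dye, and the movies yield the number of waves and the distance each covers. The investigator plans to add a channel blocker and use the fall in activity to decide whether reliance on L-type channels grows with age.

The current a blocker removes is the sum, over channel types, of each type's share multiplied by the fraction blocked. Lost activity therefore reflects the drug as well as the tissue.

If Cav1.3 carries much of the current, its weak dihydropyridine sensitivity makes the loss misleadingly small. If the drug also inhibits T-type channels, as isradipine can, the loss becomes misleadingly large. Either might explain why, in mice, 1 µM nicardipine can spare wave rate and spread while equal isradipine eliminates detectable waves. Neither is established, and rats must be checked directly.

Separating the shares requires changing the blocked fractions. At each age, assign tissues to nicardipine, isradipine, T-type-selective TTA-A2, or timed vehicle controls. Test every decade from 1 nM through 10 µM, incubating ten minutes and filming five. Compare animal means for frequency and for 100 × distance / the recording's longest distance, and watch for residual contractions.

Agreement between the dihydropyridines in suppressing waves below 1 µM supports L-type reliance. Isradipine acting alone leaves its target unresolved, even when TTA-A2 reveals a T-type contribution.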